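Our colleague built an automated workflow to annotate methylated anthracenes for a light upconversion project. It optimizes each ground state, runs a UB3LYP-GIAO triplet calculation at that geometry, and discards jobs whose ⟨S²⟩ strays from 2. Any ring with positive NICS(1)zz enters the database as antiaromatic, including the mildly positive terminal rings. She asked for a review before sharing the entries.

Each entry comes from the calculated response of an approximate electronic state to a magnetic field, so it reflects the method as well as the molecule. For small acene triplets, UB3LYP yields NICS(1)zz about 10–30 ppm higher than full π-space CASSCF. A rule based on sign will therefore file nonaromatic rings as antiaromatic, and the spin filter will let them through.

The strongly positive rings can keep their labels, but the terminal rings need another calculation. She should run state-optimized CASSCF-GIAO in Dalton with fourteen π electrons in fourteen orbitals, confirm T1 from its symmetry and leading configurations, and take the orbital −σzz at the same probes. The database also needs a nonaromatic category for values within a few ppm of zero.

If this is too slow for every compound, the workflow should add a UHF-GIAO job with matching basis and geometry. UHF generally misses in the opposite direction. Concordant labels can stand, while modest values of opposite sign should both be stored under "probably nonaromatic."

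Evidence beyond the parent acenes is thin, so she should check one derivative with CASSCF and avoid any blanket offset.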